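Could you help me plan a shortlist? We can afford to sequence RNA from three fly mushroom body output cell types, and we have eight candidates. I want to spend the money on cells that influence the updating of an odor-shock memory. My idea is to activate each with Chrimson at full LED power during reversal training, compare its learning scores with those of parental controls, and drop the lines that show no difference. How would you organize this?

I would widen the screen before dropping anything, because full power alone could discard a cell you want. In MBON-γ2α′1 and MBON-β′2mp, optogenetic effects on reversal learning sometimes show at a low dose and go undetected at the highest. Simply dimming the LEDs won't do, since an activation effect sometimes appears only at the highest. Whether other cell types behave this way is open, so give every candidate the same check.

First, test each line at three doses, including a low one and your planned maximum, with parental controls at all three. Log irradiance at the flies, pulse pattern and duration, and check that the animals move well enough to choose.

Next, compare each line with its controls dose by dose, and keep every result in your report. Don't call one dose more effective without testing the genotype-by-dose interaction.

Then repeat any lone hit in fresh flies. For lines that are null throughout, verify Chrimson function before setting them aside.

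Choose your sequencing targets from the lines with confirmed effects, whichever dose revealed them.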